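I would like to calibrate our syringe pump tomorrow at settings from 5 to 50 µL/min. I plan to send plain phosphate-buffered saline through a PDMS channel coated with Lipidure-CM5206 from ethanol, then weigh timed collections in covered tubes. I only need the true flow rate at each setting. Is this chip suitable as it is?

Your readings come from liquid accumulating in a tube, so flow rate is collected mass divided by the product of density and time.

The coating solvent matters when albumin passes through PDMS, because walls coated from ethanol can still adsorb it. That work calls for 0.5 wt% polymer in 1:9 (v/v) ethanol/chloroform, which keeps adsorption low through several rounds of fixing, ethanol washing and heat sterilising.

Your saline contains no protein to lose. Keep the chip, prime it, let the flow settle and weigh your collections as planned.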